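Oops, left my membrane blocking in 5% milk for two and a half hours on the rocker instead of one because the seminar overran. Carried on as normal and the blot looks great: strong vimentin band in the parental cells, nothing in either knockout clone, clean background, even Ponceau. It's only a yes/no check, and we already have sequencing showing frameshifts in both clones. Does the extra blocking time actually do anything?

Nothing that matters here, and your blot is fine. Blocking is largely complete within an hour, so another ninety minutes changes very little. Much longer blocks can slightly weaken a faint signal, but your strong parental band on the same membrane shows that detection worked.

With even Ponceau and frameshifts in both clones, you have your yes/no answer and no reason to repeat it. Note the actual blocking time, save the uncropped image with the Ponceau, and go ahead with the clones. If another seminar threatens, the membrane can also sit in milk overnight at 4°C.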